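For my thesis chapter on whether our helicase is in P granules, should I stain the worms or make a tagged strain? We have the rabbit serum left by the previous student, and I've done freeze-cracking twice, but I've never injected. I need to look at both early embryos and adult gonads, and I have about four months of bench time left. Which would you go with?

I'd stain first, since you have the serum and some freeze-cracking experience, while learning to inject could consume much of your four months. Give the serum three weeks to prove itself.

Freeze-crack embryos and dissected gonads on polylysine slides, then fix in methanol and acetone at -20°C, about 10 minutes each. Try the serum at 1:100, 1:500 and 1:2000 overnight at 4°C, with a mouse P granule marker such as K76. Gonads may look better with a short formaldehyde fixation before methanol. Run a null mutant or RNAi control alongside, because rabbit sera can stain worms nonspecifically, including P granules. Add preimmune serum if it survives.

This week, also check the CGC and WormBase for an existing tagged allele. If there isn't one, ask an experienced injector or a company about an endogenous GFP knock-in now, allowing roughly two months. It would give you independent evidence and live imaging, and becomes your main route if the serum fails. Check that the strain is fertile at 25°C, and cross it to a red PGL-1 marker.

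A positive stain that disappears on knockdown is enough for the chapter. A negative one is weaker, since dense granules can hide epitopes, so I'd want the tagged strain before claiming absence.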